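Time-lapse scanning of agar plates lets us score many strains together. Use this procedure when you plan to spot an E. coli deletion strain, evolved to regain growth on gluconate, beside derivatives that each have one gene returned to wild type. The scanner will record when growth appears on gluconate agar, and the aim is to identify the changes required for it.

1. Split parent and revertant colonies between supplemented starters containing gluconate or a substitute feeding the same side of the block. In one Δeno background, glycerol-containing starters can make a necessary serA mutation appear unnecessary, so gluconate deserves checking.
2. Plate known numbers of washed cells on gluconate alone and on permissive agar, to distinguish reduced escape from death.
3. Sequence the entire restored gene from revertants growing on gluconate, because single-site checks miss new mutations.

Switch to the substitute for spotting if early revertant colonies vanish while revertants remain viable and the parent grows well.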